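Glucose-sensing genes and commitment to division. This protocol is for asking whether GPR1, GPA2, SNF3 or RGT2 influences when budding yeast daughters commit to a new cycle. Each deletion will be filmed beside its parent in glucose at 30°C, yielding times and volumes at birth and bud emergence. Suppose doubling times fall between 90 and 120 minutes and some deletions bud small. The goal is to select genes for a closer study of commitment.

Most people would first compare budding volumes and equate small with early. However, wild-type daughters matched for birth size spend almost the same average time in G1 across media giving 86–124 minute doublings. Slower cells thus bud smaller on an unchanged schedule.

1. Track at least 100 daughters per strain and group them by birth volume, since small newborns take longer.
2. Average the deletion-minus-parent differences in median G1 minutes across shared groups. This separates waiting time from growth.
3. Compare gain in those groups as a cross-check. Less time with less gain suggests a lost inhibitor, more time suggests a lost activator, and less gain alone fits slow growth.

Is this certain to reveal an effect on commitment? You can rely on it to keep smallness from being mistaken for early budding. Budding comes after commitment, though, so a late bud does not prove late commitment. Poor nutrients may also actively lower the size required to commit, so normal timing leaves altered regulation possible.

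Advance the genes whose timing changes survive the cross-check and a repeat with at least 300 daughters.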